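Seeing genes turn up in the wrong spots on a printed gene-delivery array, a hasty reader would blame too little washing. Yet rinsing can worsen the mixing, possibly by carrying vector or loosely settled cells between spots. Material placed on a surface need not stay there through the next treatment.

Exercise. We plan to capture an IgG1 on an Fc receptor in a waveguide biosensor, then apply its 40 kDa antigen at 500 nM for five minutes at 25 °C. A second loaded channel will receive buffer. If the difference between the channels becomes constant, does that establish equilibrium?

Solution. The antibody, like the printed vector, is assumed to stay put under a new liquid, and any that moves changes the surface being read. Here, though, the trigger may be binding rather than flow. In biolayer interferometry, antigen speeds the release of some antibodies, although evidence for Fc receptors is thin. The buffer channel would miss this, so a constant difference could be gain cancelled by loss, understating binding.

Equilibrium is therefore unproven, and this instrument needs its own check. Extend the exposure to ten minutes or more, adding unrelated-protein and unrelated-antibody controls. Release should make only the matching pair's raw trace fall faster than the buffer trace. If it does, attach the antibody covalently and measure the plateau there.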